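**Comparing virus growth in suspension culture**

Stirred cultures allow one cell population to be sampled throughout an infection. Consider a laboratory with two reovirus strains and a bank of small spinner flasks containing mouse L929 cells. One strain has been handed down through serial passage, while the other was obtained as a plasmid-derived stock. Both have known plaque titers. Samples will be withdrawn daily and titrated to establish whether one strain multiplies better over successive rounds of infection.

The customary design uses one multiplicity of infection (MOI), often 0.01, and assumes that this is low enough to erase a stock's history. That assumption is unreliable. Passaged stocks may contain defective interfering particles, which go uncounted in plaque assays yet compete with complete virus and can induce interferon.

With r such particles per infectious unit, the share of initially infected cells that also receive one is about 1 − exp(−r × MOI). If r were 20, this would be roughly 2% at 0.001, 18% at 0.01 and 86% at 0.1. A strain can thus look normal at one dose and feeble at the next.

The remedy is to test both strains at all three doses, declaring 0.001 the primary comparison in advance. Divide one cell batch among at least three flasks per condition, retaining only 0.001 and 0.1 if vessels are short. Multiply the counted cells by the MOI, so that ten million cells receive 10,000, 100,000 or 1,000,000 PFU. Should any lowest-dose flask remain uninfected, increase that dose about threefold for both strains.

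Next, fit log titers with a repeated-measures model that includes a strain-by-dose interaction. Plot each strain's doses together as well. A larger inoculum ought to peak sooner, and a reduced peak is suspicious.

Separation at every dose before the plateau favors a true strain difference. Flattened growth at the higher doses alone indicates a probable stock artifact. Separation at only the lowest dose may reflect a real difference in spread, masked when more cells are infected initially.

Follow up suspected interference by measuring genome-to-infectivity ratios or defective genomes, then rerun the two extreme doses with an independently prepared stock. Recovery implicates the original preparation.

The evidence behind 0.001 is slender and indirect, and each virus and stock needs its own series. Single-cycle experiments cannot use such low doses and require direct examination of the stocks.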